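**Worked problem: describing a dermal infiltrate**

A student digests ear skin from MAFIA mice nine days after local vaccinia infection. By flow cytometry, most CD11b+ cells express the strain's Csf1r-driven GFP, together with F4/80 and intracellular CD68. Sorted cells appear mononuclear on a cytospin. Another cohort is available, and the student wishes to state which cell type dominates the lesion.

The tempting answer is macrophages, but one further measurement is essential. In virus-infected skin, Ly6C+Ly6G+ cells can display all these features at once. Their lack of CX3CR1 reporter expression argues against a monocyte origin. They also defy the expectation that Ly6G+ cells come first, building from around day five and potentially dominating the second week.

The student should proceed as follows.

1. Add Ly6C and Ly6G to the panel. Choose clone 1A8, because RB6-8C5 recognizes both antigens.
2. Select CD11b+ singlets negative for CD19, CD90 and NK1.1.
3. Divide Ly6C+Ly6G− from Ly6C+Ly6G+ cells, and only then assess GFP, F4/80 and CD68 against fluorescence-minus-one controls.
4. Subtract the Ly6G+ percentage from 100%. This gives a ceiling on the monocyte/macrophage share, since dendritic cells and eosinophils may remain.
5. Repeat at earlier and later times, and examine uncertain populations in separate CX3CR1-GFP mice.

The description "predominantly monocytes/macrophages" requires most cells to be Ly6G− as well. On the present evidence, the student can report only CD11b+ myeloid cells with the observed markers and morphology.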